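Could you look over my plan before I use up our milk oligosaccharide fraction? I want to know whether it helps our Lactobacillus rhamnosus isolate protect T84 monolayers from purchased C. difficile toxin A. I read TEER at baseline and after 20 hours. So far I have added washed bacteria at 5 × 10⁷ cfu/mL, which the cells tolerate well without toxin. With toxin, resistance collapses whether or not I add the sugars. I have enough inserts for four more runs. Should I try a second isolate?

Keep this isolate and lower the inoculum first. Joint protection can peak near 10⁵ cfu/mL and vanish above 10⁷. Over 20 hours, a small inoculum with oligosaccharides can grow dense, whereas a large one gets there without them, which may partly explain the lost benefit. Your tolerance check cannot clear the dose, because overdosed monolayers can look healthy until challenged.

1. Calibrate your toxin batch to leave about 20% of baseline TEER at 20 hours. Find an oligosaccharide concentration giving under 10% protection alone, trying 5 mg/mL first.
2. Keep washing the bacteria, since MRS broth itself protects. Use 20% MRS in separate wells as your positive reference.
3. Prepare tenfold steps from 10³ to 10⁸ cfu/mL, each with and without oligosaccharides. Include oligosaccharide-only and toxin-only wells.
4. Read baseline TEER, put the treatments directly on the cells, and add toxin two hours later.
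5. Calculate R as final TEER divided by baseline. Percent protection is 100 × (R_test − R_toxin)/(R_reference − R_toxin), with all three conditions receiving toxin.
6. Choose the inoculum where the combination most exceeds the sum of the separate effects. Do not choose from the bacteria-only curve, which can favor a much higher dose. Extend the series if the peak lies at an edge.
7. Confirm the choice in a fresh run. Add controls with medium brought to the same pH with lactic acid, killed bacteria with oligosaccharides, and live bacteria with lactose. Record final counts, pH and epithelial viability.

Do not discard wells for turning yellow. Protective cultures can reach about pH 5, and extra buffer might weaken the effect.

The evidence for 10⁵ is narrow, so let your own curve decide. If the whole series shows nothing, then try the second isolate.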